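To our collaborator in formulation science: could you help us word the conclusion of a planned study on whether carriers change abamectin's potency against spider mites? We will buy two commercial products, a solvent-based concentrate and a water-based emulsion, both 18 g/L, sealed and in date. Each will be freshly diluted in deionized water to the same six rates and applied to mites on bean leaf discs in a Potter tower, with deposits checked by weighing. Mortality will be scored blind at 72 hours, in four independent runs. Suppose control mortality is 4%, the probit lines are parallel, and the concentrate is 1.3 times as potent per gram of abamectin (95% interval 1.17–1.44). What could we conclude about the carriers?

Your bioassay removes most of the usual worries. Control mortality of 4% is too low to distort the comparison much, blind scoring limits observer bias, and parallel lines let one ratio describe the whole dose range. Provided the interval reflects variation among the four runs, chance is an unlikely explanation. Fresh dilution in deionized water leaves little room for degradation, and weighing shows that comparable amounts of liquid arrived.

Weighing does not tell you how much abamectin was in that liquid, though. The phrase "per gram of abamectin" rests entirely on two labels, and 18 g/L is a nominal figure. Tolerances for products this dilute are commonly around 15% either way. Bottles holding 20.3 and 15.6 g/L could both be acceptable and would produce your ratio of 1.3 with no carrier effect at all.

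That is a fairly extreme pairing, but a smaller mismatch could still explain much of the difference. Being sealed and in date makes serious deterioration unlikely without making the contents equal. Nor does replication help, because every run inherits the same error from the same bottles. A tenfold difference would survive this doubt, but yours is small enough to be vulnerable.

Solvent could plausibly improve penetration into mites or leaves. However, the products probably also differ in surfactants and other additives, so any carrier effect would belong to the whole formulation.

I would add one measurement, an HPLC assay of abamectin in both bottles, and recalculate the ratio from measured content, including the assay uncertainty. Until then, write: "The concentrate was 1.3 times as potent as the emulsion per labeled gram of abamectin (95% interval 1.17–1.44); this difference may reflect formulation, actual abamectin content or both." Credit the carrier systems only if the corrected interval still excludes one. I would be confident that these two bottles perform differently, but not yet that their carriers are the reason.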